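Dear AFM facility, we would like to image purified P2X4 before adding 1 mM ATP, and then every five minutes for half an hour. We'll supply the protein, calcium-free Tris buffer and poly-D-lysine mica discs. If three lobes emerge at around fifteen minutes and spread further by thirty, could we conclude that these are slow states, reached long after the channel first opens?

Dear colleagues, your interpretation assigns a timescale to a molecule while it is tightly bound to something else. A rate measured that way belongs to the molecule and its support together. Firm binding can delay a rearrangement, and a support that attracts the ligand can reduce the effective dose, so that early events appear late.

Your discs could hold back the subunits, sequester ATP, or both. The schedule that you describe is what we would expect on poly-D-lysine. On uncoated, KCl-treated mica, similar stages appear about half a second and five seconds after ATP is uncaged. You could therefore call these states slow while overestimating their arrival times hundreds of times over. The coating is the probable cause, although its effect hasn't been separated from those of pH and ATP delivery.

We recommend measuring the timing on weakly adsorbed receptors. We would pretreat fresh mica for 30 minutes with 1 M KCl and 10 mM Tris-HCl, pH 8.0, exchange into calcium-free saline at pH 7.4, and let your protein settle for about 30 minutes. After a gentle rinse and a baseline recording, we would photolyse 200 µM caged ATP while taking two frames per second. The particles will move, and single frames will look rougher than on your discs. We would recover the lobes by aligning and averaging about ten receptors at each matched time, without imposing symmetry. Please send caged ATP, protected from light, in place of the coated discs.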